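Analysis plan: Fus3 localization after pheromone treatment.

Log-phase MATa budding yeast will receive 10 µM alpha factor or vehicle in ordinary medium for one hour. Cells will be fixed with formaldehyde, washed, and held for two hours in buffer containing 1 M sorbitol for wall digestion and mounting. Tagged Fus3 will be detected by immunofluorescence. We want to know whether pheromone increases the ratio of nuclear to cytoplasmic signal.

Sorbitol is a concern when living cells receive it together with pheromone. At these concentrations, about a third die within two hours, which calls for the 0.75 M KCl recipe, viability counts and a check for false red signal. Here the cells are fixed before they meet sorbitol, so it cannot alter their survival or signaling. It serves only to support them during digestion.

We will keep the standard buffer, subtract background measured in an untagged strain, and compare nuclear to cytoplasmic ratios between pheromone and vehicle, with independent cultures as replicates.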